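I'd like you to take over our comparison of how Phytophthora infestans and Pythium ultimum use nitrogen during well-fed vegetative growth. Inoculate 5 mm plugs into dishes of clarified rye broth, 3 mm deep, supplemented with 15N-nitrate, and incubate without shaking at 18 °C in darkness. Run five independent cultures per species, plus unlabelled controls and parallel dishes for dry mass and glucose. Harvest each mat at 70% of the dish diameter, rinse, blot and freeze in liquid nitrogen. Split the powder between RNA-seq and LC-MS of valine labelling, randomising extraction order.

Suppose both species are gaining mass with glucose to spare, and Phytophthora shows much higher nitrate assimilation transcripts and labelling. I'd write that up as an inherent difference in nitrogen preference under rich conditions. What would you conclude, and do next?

Higher transcripts together with higher valine labelling would be good evidence that Phytophthora was assimilating more nitrate in these dishes. Valine receives its nitrogen from glutamate, making it a reasonable reporter, and unlabelled controls account for natural isotopes. Nitrate carried over on the mat cannot itself appear as labelled valine. Shallow broth also limits, without eliminating, differences in oxygen supply.

The difficulty lies in calling both cultures well fed. Rising mass and spare glucose are useful indicators in stirred, defined media where carbon runs out first and every cell experiences the same solution. Rye broth offers an uncertain supply of amino acids and peptides, and a static layer 3 mm deep holds only a small reserve beneath each mat. Small solutes diffuse roughly a centimetre in a day, so uncolonised margins replenish the centre slowly. Preferred nitrogen sources could run low while glucose remains plentiful and growth continues on nitrate.

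Harvesting at equal diameter does not equalise that exposure. Pythium ultimum typically spreads across a dish within a few days, whereas Phytophthora infestans takes considerably longer and may form a denser colony. The older mat could have depleted its local amino acids and relieved repression of nitrate assimilation, while Pythium is harvested still advancing into fresh broth. Both transcripts and labelling would then rise in Phytophthora, so their agreement cannot distinguish depletion from preference. Dry mass does not settle this, and analysing pooled spent broth could miss depletion within the mat.

The defensible conclusion is greater nitrate use by Phytophthora under these culture conditions, with a substantial risk that nitrogen status explains it. An inherent difference remains plausible, but it is fairly clear that this design cannot establish one. Next, repeat the comparison with frequently renewed broth, giving both species the same short labelled nitrate exposure at the end, and measure amino acids and ammonium in the removed medium to confirm that they stayed plentiful. A difference that persists would support the proposed interpretation.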